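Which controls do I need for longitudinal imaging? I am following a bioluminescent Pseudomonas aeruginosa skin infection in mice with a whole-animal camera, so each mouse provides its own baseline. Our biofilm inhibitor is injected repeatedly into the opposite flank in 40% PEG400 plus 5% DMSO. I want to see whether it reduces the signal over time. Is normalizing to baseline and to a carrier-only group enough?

No, because that carrier can suppress the infection you are imaging. PEG400 at 40% halts P. aeruginosa in culture, and the mixture can lower bacterial burden and inflammation from a distant site. Neither normalization recovers a benefit hidden because little disease remained.

Pick an inactive carrier before worrying about solubility. Try 10–20% w/v aqueous sulfobutylether-β-cyclodextrin, check growth curves, then image infected mice given carrier or equal-volume saline on your schedule, confirming with colony counts. Animal evidence is sparse, so accept it only if the difference is small, and keep both controls.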